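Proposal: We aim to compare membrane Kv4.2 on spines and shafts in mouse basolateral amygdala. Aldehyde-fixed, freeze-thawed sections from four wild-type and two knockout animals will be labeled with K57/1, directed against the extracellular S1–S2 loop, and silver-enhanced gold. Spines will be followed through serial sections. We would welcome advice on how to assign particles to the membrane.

Review: Any assignment rule contains a claim about where true label lies, and the only basis offered here is the antibody's intended target. Binding in fixed material can depart from that expectation, in which case the rule classes signal as noise. The natural choice here, a band outside the membrane, would undercount both compartments and leave your comparison resting on a minority of particles.

K57/1 specifically labels the cytoplasmic side in the neighboring intercalated cells of similarly fixed amygdala, so expect the same here. This is a qualitative observation with no known mechanism, so derive the band's width from your own material. In a pilot, measure particle distances on both sides of membranes cut squarely across. Check that a C-terminal antibody gives the same side and distribution, and that the knockouts lose the label. Then fix a band covering the observed peak, which should lie just inside the membrane, and use it for spines and shafts alike.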